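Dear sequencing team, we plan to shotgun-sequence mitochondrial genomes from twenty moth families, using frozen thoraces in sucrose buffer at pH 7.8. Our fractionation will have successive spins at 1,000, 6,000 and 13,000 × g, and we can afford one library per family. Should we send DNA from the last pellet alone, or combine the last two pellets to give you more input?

Dear colleagues,

Combining assumes that everything settling within a certain range is the same thing. But one physical behaviour can be common to quite different materials, and the wanted one then looks more plentiful than it is. Enzymologists meet this when a soluble intermediate of the protein LC3B runs alongside its lipid-bound product on a gel and is scored as product. For you, the extra input would be largely nuclear DNA, which would displace mitochondrial reads.

Please send the last pellet alone. A 1,000 × g spin fails to clear much of the nuclear DNA from moth thorax, possibly because some nuclei are small or in pieces. What comes down at 6,000 × g has a mitochondrial share no higher than untreated tissue. Keep that spin, since omitting it would probably move the contamination into your sample. Run each step for 10 minutes at 4 °C, confirm by mitochondrial and nuclear qPCR that 6,000 × g suits your species, and extract the 13,000 × g pellet for us.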